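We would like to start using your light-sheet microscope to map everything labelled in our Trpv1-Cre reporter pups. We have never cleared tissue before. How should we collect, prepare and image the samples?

I'd use iDISCO+ clearing with an antibody against the reporter, starting with two or three newborn pups and a Cre-negative littermate. Assuming yours is tdTomato, use anti-RFP and a far-red secondary, because the solvents quench native fluorescence and tissue background is lower in far red. Before starting, confirm with us that the objective and chamber tolerate dibenzyl ether and will fit your samples.

Collect at P0 to P3, when bone is still easy to clear. Under terminal anaesthesia, perfuse with heparinised PBS and then 4% paraformaldehyde, postfix overnight at 4°C, and wash well. Remove the skin and process it separately as flat pieces, empty the gut, and divide the body into head and trunk blocks for antibody access. Leave the ganglia and cord within the spine, with the back muscles attached. Older pups need several days in 10% EDTA and are best dissected into organs.

Dehydrate through methanol, delipidate in dichloromethane and methanol, and bleach overnight in 5% hydrogen peroxide in methanol. Rehydrate, then permeabilise and block for two days each. Allow about a week per antibody at 37°C, starting near 1:500, with a day or two of washing after each. Dehydrate again, treat with dichloromethane and clear in dibenzyl ether, using a fume hood and full polypropylene or glass tubes. Budget four weeks, and first test your antibody on methanol-treated sections. If you would rather keep native fluorescence, CUBIC works well for small organs, though it swells tissue.

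Take an overview at 1 to 2x with roughly 5 µm steps, then image regions of interest at 4x or higher with 2 µm steps and 10 to 20% tile overlap. Add a 488 nm autofluorescence channel for anatomy, and allow hundreds of gigabytes per pup. A bright rim with a dark centre usually calls for smaller blocks or longer staining.

Expect labelling beyond nociceptors, including some arteriolar smooth muscle. Some proprioceptors supplying the back express Trpv1 before birth, so look also for endings in back muscle spindles and tendon organs, and for fibres reaching the medial motor neurons in the cord. The reporter records past Cre activity, so confirm current Trpv1 expression by RNAscope on sections.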